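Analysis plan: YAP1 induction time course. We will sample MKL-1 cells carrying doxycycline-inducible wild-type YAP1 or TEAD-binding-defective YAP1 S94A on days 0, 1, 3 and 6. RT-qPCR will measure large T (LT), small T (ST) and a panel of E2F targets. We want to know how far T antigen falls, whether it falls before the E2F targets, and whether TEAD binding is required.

**Reference.** We will add inducible GFP in the same vector. S94A increases LT and ST transcripts and LT protein in MKL-1, whereas wild type lowers them. A curve of wild type over S94A would merge those movements and make the decline look too deep.

**Cultures.** All three lines will receive 2 μg/mL doxycycline in biological replicates, with fresh medium and drug on day 3. Uninduced cultures will be collected at every harvest. Any T antigen shift on inducing GFP will be flagged as a likely nonspecific effect.

**Estimates.** Each construct will be compared with induced GFP from the same day. If the lines start at different levels, we will take log2(induced/uninduced) for each and subtract the GFP value. The expected drop, roughly twofold, can miss significance by qPCR, so we will also blot LT on day 6.

**Interpretation.** We will not presume that S94A leaves E2F targets unchanged, and will check each against GFP. Depth and timing will come from the GFP-referenced curves, and we will call repression TEAD-dependent where wild type falls below GFP and S94A does not.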